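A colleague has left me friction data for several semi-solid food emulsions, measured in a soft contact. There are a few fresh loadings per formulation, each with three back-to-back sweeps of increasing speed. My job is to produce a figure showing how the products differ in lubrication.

A quick overall average could make these products look more slippery, and more alike, than they are. Sliding probably ruptures some emulsions more than others, leaving fat on the surfaces, so even nicely overlapping later sweeps may describe damaged material. For my figure I'll average only sweep one across loadings, at each speed. I'll keep separate means for sweeps two and three, and read their decline as a guide to shear stability. The mechanism is unconfirmed, so I'll ask for micrographs of rubbed and untouched samples.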